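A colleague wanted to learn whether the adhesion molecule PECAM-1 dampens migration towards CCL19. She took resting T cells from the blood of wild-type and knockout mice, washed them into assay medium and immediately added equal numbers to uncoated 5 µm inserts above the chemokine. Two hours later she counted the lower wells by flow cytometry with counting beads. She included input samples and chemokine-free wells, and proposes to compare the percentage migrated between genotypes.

Her procedure is sound, and she can analyse the counts as proposed.

An adhesion knockout in a transwell does deserve one question: did preparing the cells dismantle junctions that would otherwise have restrained the controls? That happens when a cohesive layer is dissociated and exposed to a gradient straight away. The wild type then behaves like the mutant, and the remedy is to let a dense layer re-form on the insert in serum-free medium beforehand.

Here the cells are resting blood T cells. They circulate individually and do not build stable junctions with each other, so her preparation had none to destroy. Holding them overnight on the filter without serum would only risk their viability.

She should calculate 100 × cells recovered ÷ input cells, using bead-corrected counts, and report the chemokine-free values alongside. Replicate wells should be averaged for each mouse, and knockouts compared with wild types run on the same day. The outcome, including a lack of difference, can be read as a result about single-cell chemotaxis under these conditions.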